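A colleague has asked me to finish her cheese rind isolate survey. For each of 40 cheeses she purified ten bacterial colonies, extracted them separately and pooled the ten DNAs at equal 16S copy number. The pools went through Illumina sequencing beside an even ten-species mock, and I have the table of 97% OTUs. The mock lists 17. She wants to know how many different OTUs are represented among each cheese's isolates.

The natural first move is to lift the abundance threshold until the mock reads ten, then use it on all the pools. Is there anything against that here?

There would be if she had extracted the rinds directly. A whole community contains real organisms at tiny fractions, and a threshold fitted to an even mock can erase them. I would then keep the filter mild and deal with any large mock surplus by examining chimeras, contamination and the pipeline.

But each library contains ten purified isolates in equal shares. The least abundant real OTU should be around a tenth of its pool, just as in the mock, and picking the same organism twice only increases its share. Even allowing for amplification bias, I have no tail of rare taxa to lose.

So I'll go ahead. I'll take the lowest within-sample percentage that clears the seven extras, verify that the ten survivors are the expected species, and apply it to each pool. No pool should exceed ten OTUs. She will get the counts labelled as richness among picked isolates.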